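A cell biologist who sees a cell gaining weight faster as it enters division would naturally assume that it is building more material. Yet dividing cells also swell, possibly taking in ions that register as mass. The gain then overstates biosynthesis, and weighing with swelling blocked gives a better estimate.

An analytical chemist can be similarly misled when measuring free cysteine with a capping reagent. The reagent captures the free amino acid, but also draws more out of a reversible complex with pyruvate. Once capped, molecules from the two pools are identical, so free cysteine reads high. In both cases, one contributor gets the credit for a shared total.

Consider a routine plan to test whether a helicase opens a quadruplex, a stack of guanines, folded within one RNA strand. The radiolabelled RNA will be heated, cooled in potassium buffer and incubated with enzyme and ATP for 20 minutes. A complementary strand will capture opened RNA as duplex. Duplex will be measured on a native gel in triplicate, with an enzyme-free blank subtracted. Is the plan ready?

Here the shared total is the duplex. Cooling in potassium can also join several strands into intermolecular quadruplexes, a second reservoir like the bound cysteine. A helicase may dismantle these while leaving the single-strand fold intact, so the apparent unfolding could be wrong by the entire signal. The blank cannot help, because the unwanted contribution also depends on enzyme.

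No equivalent of the swelling blocker is needed, since the gel separates the reservoirs, but the analysis must change. Run folded RNA alone, a duplex marker and RNA annealed in lithium, which should weaken the slow intermolecular band. Measure every species as a share of its whole lane, starting at time zero. Judge intramolecular unfolding by the loss of its own band, usually the fastest, compared with the blank. If that share holds steady, report no detectable intramolecular unfolding, however much duplex appears.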